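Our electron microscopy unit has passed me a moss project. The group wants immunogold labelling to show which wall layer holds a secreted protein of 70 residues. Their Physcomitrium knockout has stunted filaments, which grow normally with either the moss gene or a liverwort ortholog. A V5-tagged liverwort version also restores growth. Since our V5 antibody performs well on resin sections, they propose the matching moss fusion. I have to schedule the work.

Most people would make that fusion, pick a strong expresser and start freezing samples. But gold particles report an epitope whether or not its carrier works, and a dead fusion can still be delivered to the wall. Nor can I borrow confidence from the liverwort protein. Sharing a function does not mean sharing a tolerance for V5, and the loss could be total.

So growth assays come before microscope bookings. I will request the proposed construct, one tagged at the other end and one with a shorter epitope, all made together. Several lines of each need filament measurements against wild type, knockout and untagged complement. Where full-length protein is secreted without rescue, we change the design instead of screening further.

The tagged liverwort line must stay in culture. If the moss fusions all fail, I will section it and label the micrographs as surrogate localization. We also need wild-type fractions blotted for the untagged moss protein, with compartment markers and a leakage control. That can confirm the wall, although the particular layer would still rest on the surrogate.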